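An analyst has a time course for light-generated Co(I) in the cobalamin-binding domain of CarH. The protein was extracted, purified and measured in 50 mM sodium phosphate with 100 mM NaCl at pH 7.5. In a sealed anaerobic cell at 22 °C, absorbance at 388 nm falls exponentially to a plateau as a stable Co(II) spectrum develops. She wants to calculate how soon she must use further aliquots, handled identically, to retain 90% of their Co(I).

Let C be the Co(I) concentration. If each molecule has a constant probability of conversion per unit time, then dC/dt = −kC, and so C(t) = C₀·exp(−kt).

The constant k includes any contribution from the solution. This causes trouble when CarH is measured in Tris, which hastens Co(I) loss, and the rate is then attributed to the protein alone. Here the protein has been in phosphate since extraction, so there is no Tris to remove. The prediction also concerns the very conditions that were measured. The ordinary fit therefore answers her question.

Each converted molecule replaces one Co(I) absorber with one Co(II) absorber. By the Beer–Lambert law, absorbance is then linear in C, which gives

A(t) = A∞ + ΔA·exp(−kt).

She should fit the plateau A∞, the amplitude ΔA and k to her 388 nm readings. Setting C/C₀ to one half gives the half-life, ln(2)/k. Setting it to 0.90 gives her working time:

t = −ln(0.90)/k ≈ 0.105/k.

She can use each aliquot within about 15% of a half-life after illumination, and record that limit with the buffer composition, pH and temperature.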